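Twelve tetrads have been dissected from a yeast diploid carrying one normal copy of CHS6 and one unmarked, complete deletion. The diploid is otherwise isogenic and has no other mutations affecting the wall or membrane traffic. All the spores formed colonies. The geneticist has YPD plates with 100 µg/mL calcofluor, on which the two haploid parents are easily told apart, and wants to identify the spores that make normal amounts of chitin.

The scoring rule follows from segregation. Each spore inherits either CHS6 or the deletion. With CHS6, Chs3p reaches the surface, chitin is normal, and calcofluor inhibits growth. Without it, Chs3p stays inside, chitin is low, and the cells resist the dye. Each tetrad should thus give two sensitive and two resistant colonies.

This link between growth and chitin weakens when second trafficking mutations are present. They can restore too little chitin to register on YPD, or cause sensitivity at high doses without restoring any, which is when buffered synthetic medium with about 50 µg/mL helps. In this diploid only CHS6 segregates, so every spore resembles one of two parents that the plates already distinguish. The existing YPD plates will do.

Suspend each colony at a similar density and spot it on YPD with and without dye, alongside both parents. Incubate at 30°C for two to three days. Score spores inhibited only on dye as CHS6, with normal chitin, and resistant spores as chs6Δ. Retest any tetrad that departs from two of each, using PCR if it remains unclear.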